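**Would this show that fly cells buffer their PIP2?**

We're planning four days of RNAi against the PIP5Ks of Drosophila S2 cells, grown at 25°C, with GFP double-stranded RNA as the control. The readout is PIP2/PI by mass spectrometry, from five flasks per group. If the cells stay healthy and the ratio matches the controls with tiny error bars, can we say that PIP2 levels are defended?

**Best answer**

Your yardstick sits inside the thing being treated. An internal reference can respond too, and its response then gets credited to whatever you meant to measure. When one face of a mouse ear receives repeated ultraviolet light, deep pigment falls on the shaded face, so using that face as the control exaggerates the gain.

PI is your shaded face. If it falls along with PIP2, you will see a steady ratio and infer buffering that isn't there. Double PIP5K knockdown can lower PI in viable mammalian epithelial cells. In fly cells, that is only a suspicion, but tiny error bars can't dismiss it.

Before claiming compensation, compare PI, divided only by a spiked standard, between identically seeded flasks, and count the cells. If PI per cell moves, express PIP2 against its own standard and cell input. Should that prove too noisy, report "undetermined" and try about 30 minutes of PIP5K inhibition, verifying that the compound inhibits the fly enzymes and leaves PI steady.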